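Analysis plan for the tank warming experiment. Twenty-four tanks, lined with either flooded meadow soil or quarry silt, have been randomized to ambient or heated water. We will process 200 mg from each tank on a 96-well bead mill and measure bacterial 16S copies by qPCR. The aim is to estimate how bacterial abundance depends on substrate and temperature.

Extraction will be settled per substrate first, since milling solids can lose more DNA than their attached cells supply. Soil may benefit from retaining solids while silt loses nearly everything, mimicking a substrate effect. Evidence is mixed, so we will check both.

Replicates spiked with gram-positive and gram-negative cells will be washed in phosphate buffer and cleared (500×g, 10 minutes). Cells pelleted from the supernatant (10,000×g, 30 minutes) will be milled alone or with their solids. Wherever solids reduce recovery, calculated as copies recovered divided by copies added, we will exclude them.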